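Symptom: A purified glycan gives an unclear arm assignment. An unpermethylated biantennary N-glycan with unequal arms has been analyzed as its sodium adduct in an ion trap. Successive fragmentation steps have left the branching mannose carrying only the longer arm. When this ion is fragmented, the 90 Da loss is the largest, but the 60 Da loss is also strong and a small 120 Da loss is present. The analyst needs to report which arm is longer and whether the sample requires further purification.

Find out which cleavage came last, and compare the spectrum with the reference for that route. Taking the 3-arm off the branching mannose last roughly doubles the ratio of the 90 Da loss to the 60 Da loss for a pure 1→6 isomer. Picking the tallest peak then gives the wrong arm, while subtracting the ordinary 1→6 pattern produces a false 1→3 share of about 30%.

1. Confirm that the isolated ion has lost both the core GlcNAc residues, giving a C ion, and the shorter arm. A reducing residue that is still branched shows little of the three losses. Write down the cleavage order.

2. Fragment the ion, typically with helium at 30–40% normalized collision energy, and measure the losses of 60, 90 and 120 Da. If an isobaric fragment with another linkage was isolated too, disregard the loss it supplies, such as 60 Da for 1→4 or 120 Da for 1→2.

3. Choose the 1→6 reference. Use 5 : 3.5±1 : 1±0.5 if the core was removed last, and 4 : 6±1 : 1±0.5 if the shorter arm was. A match indicates a longer 6-arm.

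4. Assign a longer 3-arm only when the 90 Da loss is at least five times each of the others.

5. Go back to the intact glycan and perform the cleavages in the opposite order. A longer 6-arm should move from about 4:6:1 to about 5:3.5:1 once the core is removed last.

6. Suspect a mixture if the 90 Da loss exceeds the range for its route without reaching fivefold dominance. Even a good match cannot exclude a minor isomer.

7. If the unreduced glycan gives two peaks on porous graphitic carbon, collect each, leave them for six hours at room temperature, and reinject. Anomers of one isomer each regenerate the same pair.

These ratios are empirical, and the route effect has had little testing across glycans or instruments. Check both orders with a known standard on your own trap, and do not assume the values apply to protonated, negative or permethylated ions.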